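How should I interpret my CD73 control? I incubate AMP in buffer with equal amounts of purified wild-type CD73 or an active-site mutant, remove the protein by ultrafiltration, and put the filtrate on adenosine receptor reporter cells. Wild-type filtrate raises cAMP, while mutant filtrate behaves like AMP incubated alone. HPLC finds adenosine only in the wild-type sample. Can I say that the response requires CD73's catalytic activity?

Yes, your comparison supports that statement.

An inactive mutant becomes hard to interpret when it is expressed in cells and fails to restore a phenotype. There the protein may act through binding partners as well as through its product, and one substitution can damage both roles. You would then need variants disabled by different mechanisms, such as an activator-contact substitution or a domain deletion, before crediting catalysis.

In your protocol, the protein is removed before anything reaches the cells. Neither version gets to meet a cellular partner, so a difference in partner binding cannot explain the cAMP result. The enzyme affects the reporter through what it did to the solution, and your HPLC measures that directly. Even if the mutant is somewhat misfolded, the consequence in this assay is simply that it makes no adenosine.

Compare wild-type, mutant and no-enzyme filtrates across independent reactions, and present the adenosine measurements next to the cAMP values. Report that the response depends on CD73 converting AMP to adenosine. There is no reason to build more variants for this claim.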